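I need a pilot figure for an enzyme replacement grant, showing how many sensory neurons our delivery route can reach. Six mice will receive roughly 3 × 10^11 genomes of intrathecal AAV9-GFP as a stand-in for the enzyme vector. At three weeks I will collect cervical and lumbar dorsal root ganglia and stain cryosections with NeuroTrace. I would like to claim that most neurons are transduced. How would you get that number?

The standard method is to outline NeuroTrace-stained neurons and ask which are green, and its weakness is the assumption that transduced cells are just as likely to be outlined as the rest. In mouse sensory ganglia after high-dose intrathecal AAV9-GFP, some intensely green neurons lack this Nissl stain. Leaving them out lowers your percentage, and nothing inside the outlines will alert you. At about your dose and time point, nodules of satellite glia also take the place of some neurons.

Here is how I would build the figure.

1. Set the exposure so that nuclei remain visible in the brightest GFP cells, without saturation.
2. Make the usual count, dividing green outlined neurons by all outlined neurons. Consider this a possible underestimate.
3. Take the ganglia with the strongest expression and view both channels together. Tally GFP-positive, NeuroTrace-negative neurons that show a nucleus and have no outline.
4. Add that tally to the top and bottom of the fraction, and ask whether your claim changes. The difference may be minor, particularly if you start above 90%. If both versions support "most neurons," the ordinary count is sufficient.
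5. If the claim depends on the added cells, try extending the search to every cervical and lumbar sample. Show reviewers both values, explaining that the adjustment has not been validated and could be too generous because it retrieves only GFP-positive cells.
6. Reserve sections for hematoxylin and eosin, and have someone score coded slides for mononuclear infiltrates and nodules replacing neurons. Do this even if step 4 is reassuring. A ganglion can have a high percentage transduced and still have lost neurons that no fluorescence channel can recover.

Put the histology next to the coverage panel. If it shows lesions, write the grant's claim in terms of surviving sensory neurons.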